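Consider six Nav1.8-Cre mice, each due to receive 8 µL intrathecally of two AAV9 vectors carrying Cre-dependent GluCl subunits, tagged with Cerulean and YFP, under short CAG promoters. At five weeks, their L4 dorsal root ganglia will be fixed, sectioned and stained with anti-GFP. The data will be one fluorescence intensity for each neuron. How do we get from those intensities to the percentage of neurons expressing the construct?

A hasty count would mistake a choice of threshold for a transduction rate, and might wrongly dismiss working channels. Write each neuron's intensity as I = B + S, where B is background and S is tag signal. A cutoff classifies cells reliably only when S is large relative to the spread of B. With these vectors, S is small in fixed sections. Low protein output and obscured detection are both possible, and intensities alone cannot decide between them.

It follows that we must measure B in uninjected ganglia, imaged identically. A separate positive group, with the rest matching B and counts stable across cutoffs, justifies antibody counting.

Overlap calls for another signal. RNAscope with an eGFP probe, on adjacent sections kept RNase-free, supplies a countable one, although greater accuracy is unproven. A negative-control probe now defines background, giving T = mean + 2 SD, and the percentage is 100 × (neurons above T)/(neurons scored). This counts mRNA for either subunit, while function requires both. Signal could also arise without Cre, so score injected Cre-negative mice identically. If staining overlaps background, report the mRNA percentage alongside that leak.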